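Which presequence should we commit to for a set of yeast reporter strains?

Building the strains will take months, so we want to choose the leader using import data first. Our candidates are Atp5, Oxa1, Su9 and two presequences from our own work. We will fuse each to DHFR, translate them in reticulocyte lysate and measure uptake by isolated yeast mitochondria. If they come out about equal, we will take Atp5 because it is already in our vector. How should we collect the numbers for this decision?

Collect them with every precursor untreated in its lysate. Many import protocols begin by precipitating with ammonium sulfate and dissolving in 8 M urea, and that could create the very tie that would send you to Atp5. It cuts import of Oxa1 and Su9 fusions while improving the weaker Atp5 fusion, enough to cancel Oxa1's advantage. You could spend months building on a weak presequence. Why the strong ones suffer is still unknown.

You cannot correct the numbers afterward by presequence strength, either. Your own two candidates might gain or lose.

Use mitochondria that have Tom70 and Tom71, since their absence handicaps Oxa1-DHFR but not Atp5-DHFR. Put 50 µg per reaction in import buffer with 2 mM each of ATP and NADH, and prewarm for ten minutes at 30°C. Only then add lysate, to 1% by volume. The order matters because Oxa1-DHFR aggregates within ten minutes at that dilution and temperature when mitochondria are absent.

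Stop reactions at 5 and 15 minutes with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Give them 100 µg/ml proteinase K for 30 minutes on ice, followed by 2 mM PMSF. For each construct, run an input lane and a reaction without membrane potential. Divide protected mature signal by total input, allowing for any label removed with the presequence, and compare constructs at the same time point.

Save denaturation for jobs that need only yield, and use it then only if equal inputs from one translation, run side by side, show a gain.

This assay ranks DHFR fusions in isolated organelles, so confirm targeting with your actual reporter in cells before building the whole set. Take forward the presequence that performs best untreated, and choose Atp5 for convenience only if it ties under those conditions.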